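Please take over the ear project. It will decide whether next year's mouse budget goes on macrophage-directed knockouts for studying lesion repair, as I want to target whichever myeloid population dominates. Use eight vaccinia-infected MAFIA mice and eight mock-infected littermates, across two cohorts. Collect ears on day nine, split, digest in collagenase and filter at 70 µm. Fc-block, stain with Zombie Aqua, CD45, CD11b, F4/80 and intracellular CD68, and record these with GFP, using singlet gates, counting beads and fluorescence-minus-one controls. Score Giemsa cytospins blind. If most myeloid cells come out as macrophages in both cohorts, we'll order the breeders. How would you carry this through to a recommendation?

The budget decision rests on whether cells scored as macrophages really are macrophages. Dead cells, doublets and Fc binding are covered by your staining and gates, while beads prevent changing proportions from being mistaken for changing numbers. The MAFIA depletion switch should be inactive without dimeriser, and day nine is a reasonable point to sample an established lesion.

Marker specificity is harder to dismiss. In a mock-infected ear, these markers largely pick out resident macrophages, but an infected ear contains recruited monocytes and granulocytes. The Csf1r-driven GFP also labels monocytes and neutrophils, CD11b is shared, and intracellular CD68 is not exclusive to macrophages. F4/80 helps, but monocytes and eosinophils carry it too. Fluorescence-minus-one controls set thresholds without establishing identity, so all four markers could agree on the wrong answer in both cohorts.

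The cytospins should catch abundant segmented neutrophils. However, activated monocytes can resemble macrophages, and immature or atypical Ly6G-positive cells can look mononuclear, so morphology could reinforce the mistake. Cytospins also come from the same digest as the flow sample. Both will miss cells that die or remain trapped in necrotic tissue, and beads cannot correct for that selective loss.

I would make two changes. First, extend the panel with Ly6G, Ly6C, Siglec-F and CD64, counting Ly6G-positive cells, eosinophils and Ly6C-high monocytes separately before calling the remaining CD64-positive, F4/80-positive cells macrophages. Second, reserve part of a few lesions for sections stained for Ly6G and F4/80, to check that digestion has not grossly changed the ranking. I would recommend the breeders only if macrophages still dominate in both cohorts and the sections agree, and otherwise direct the budget towards the population that does, treating abundance as a lead on repair function. I am quite sure the original panel risks overcounting macrophages, though I cannot say which population will come first.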